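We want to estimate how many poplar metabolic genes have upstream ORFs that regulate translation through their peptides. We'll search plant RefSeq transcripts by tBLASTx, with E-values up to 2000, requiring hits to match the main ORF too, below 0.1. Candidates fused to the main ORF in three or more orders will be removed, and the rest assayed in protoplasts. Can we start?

Most readers would balk at an E-value of 2000, but short queries need it, and your second match to the main ORF guards against chance hits.

My concern is the fixed disqualification applied ahead of the assay. When some true cases carry the disqualifying trait, the errors all land on them, and later measurements cannot reveal the loss. Counting inhibitory synapses only where the marker gephyrin is detectable has this effect, since real synapses on cell bodies often lack the signal.

In your survey, the vulnerable class is regulators whose genes also produce fused splice variants. Removing them would push your estimate down. The established uORF of S-adenosylmethionine decarboxylase, itself a metabolic gene, is fused in as many as a quarter or so of homologous transcripts from diverse flowering plants. Taxonomic spread alone therefore doesn't demonstrate misannotation.

Before starting, replace the three-order exclusion with the ratio fused / (fused + separate), requiring ten transcripts or more. Set aside values of 0.3 and above, having verified that known regulators survive in your release. Evidence near that boundary rests on one family, so treat candidates just below it as undecided. Assay each against a mutant whose conserved region is frameshifted, with the frame restored before the stop codon.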